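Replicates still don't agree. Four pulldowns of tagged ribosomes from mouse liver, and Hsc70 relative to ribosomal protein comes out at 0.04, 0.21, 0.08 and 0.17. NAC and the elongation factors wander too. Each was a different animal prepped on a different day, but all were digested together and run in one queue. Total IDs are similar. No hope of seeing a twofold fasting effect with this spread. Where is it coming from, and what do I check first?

Most likely it's the prep day. The shared digest and queue make the MS an unlikely source, and NAC and the elongation factors wandering too suggests variable loss of loosely bound factors. My first suspects are wash time and temperature, then the delay before freezing, which changes ribosome run-off and the ATP that governs Hsc70 binding. Real differences from feeding or time of day come third.

First check the existing data. If the factors rise and fall together, that points to washing or run-off. If Hsc70 tracks abundant liver proteins such as CPS1, it's background carryover. If it moves alone, suspect nucleotide state. Use only peptides unique to Hsc70 and normalise to the median ribosomal protein.

The deciding experiment is one liver, powdered frozen, with three aliquots prepped together and three on separate days. Scatter within a day implicates the pulldown, scatter only between days implicates handling or buffers, and agreement throughout leaves the animals or their collection.

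For the fasting comparison, collect at one time of day, freeze-clamp immediately and process fed and fasted samples in balanced batches, with 100 µg/mL cycloheximide, apyrase, timed cold washes and a pooled reference. If the factors still drift, try mild DSP crosslinking. Your CV is now about 60%, and at 30%, five or six mice per group should reveal a twofold change.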